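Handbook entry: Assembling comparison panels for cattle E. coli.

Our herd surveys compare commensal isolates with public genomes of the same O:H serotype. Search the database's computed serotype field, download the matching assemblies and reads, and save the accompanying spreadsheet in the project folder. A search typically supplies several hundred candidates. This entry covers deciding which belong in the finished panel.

1. Rerun the database's serotyping program, because stored calls may not reproduce. Evidence comes from Salmonella, so measure the disagreeing fraction here.
2. Sort conflicts by antigen, since a repeated switch suggests another serotype has entered the panel.
3. Build that antigen's gene tree with confirmed references, to examine the difference directly.
4. Cluster core allele profiles and gene content for corroboration. Disregard nearest-reference names, which can hide antigen differences.
5. Remove groups when rerun, tree and clusters all contradict the spreadsheet, since divergence alone is insufficient.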